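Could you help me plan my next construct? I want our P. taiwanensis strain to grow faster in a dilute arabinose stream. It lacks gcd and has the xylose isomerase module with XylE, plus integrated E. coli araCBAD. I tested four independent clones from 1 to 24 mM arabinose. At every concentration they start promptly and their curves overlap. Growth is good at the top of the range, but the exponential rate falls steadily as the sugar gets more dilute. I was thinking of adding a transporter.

Testing a transporter is a sensible next step. I would hold off if you had long, variable lags, because those suggest mutants escaping a harmful or overactive component. E. coli araE can be that component in your background, even as one copy under its native promoter. Your araCBAD clones start promptly and agree with each other, so there is no reason to hunt for escape mutants. A rate that falls with concentration is consistent with limited uptake.

1. Keep the present strain as your reference.
2. Build separate araE variants with a graded set of weak promoters. You could also try AraFGH, the high-affinity E. coli system. Neither option is established in this host.
3. Grow independent clones at your stream's concentration, at 24 mM arabinose, and on glucose.
4. Record lag, and fit ln(OD) against time early, before the sugar is appreciably depleted.
5. Choose the lowest expression that improves the rate in dilute medium without lengthening the lag.

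Laboratories have had mixed outcomes with added transport, so confirm the benefit in your actual stream before adopting the strain.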